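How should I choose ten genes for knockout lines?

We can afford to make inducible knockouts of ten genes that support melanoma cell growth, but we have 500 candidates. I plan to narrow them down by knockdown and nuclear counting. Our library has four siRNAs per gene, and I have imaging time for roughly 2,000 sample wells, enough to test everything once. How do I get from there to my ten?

A shortlist taken straight from that single pass could commit you to genes whose scores reflect off-target effects, with no wells left to find out.

Instead, put all four siRNAs for a gene in one well, in equal shares totaling your normal single-siRNA dose. That can rank genes at least as consistently as averaging four wells. Two independent runs cost you 1,000 wells.

Take log2(count + 1), center on the plate's library median, and scale by 1.4826 times its median absolute deviation. This works if most candidates have little effect. Rank by the two-run average.

Don't buy more repeats, because a misleading sequence will mislead you again. Test four new siRNAs individually against your top 40, in duplicate (320 wells), and choose ten genes supported by several sequences.

Not everyone finds pools as good, so use the remainder to check. Run a random subset as duplicate singles too, and see which format correlates better with averaged independent siRNAs from another vendor. Change format only if singles clearly lead after bootstrapping over genes.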